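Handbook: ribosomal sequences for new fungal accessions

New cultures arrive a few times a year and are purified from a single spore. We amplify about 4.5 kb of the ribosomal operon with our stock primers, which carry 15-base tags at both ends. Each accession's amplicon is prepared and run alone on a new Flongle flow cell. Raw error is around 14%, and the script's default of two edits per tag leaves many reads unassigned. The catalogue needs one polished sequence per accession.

Generous tag matching damages consensuses when noisy reads from several specimens share a pool and are assigned to one another. Here the library holds one accession and the flow cell has never been used, so there is no other specimen to take reads from. Recover the unassigned reads and process the run as usual.

1. Start from all basecalled reads. Allow four edits if the script requires a tag search, or skip assignment entirely. The run already identifies the accession, so rejecting a damaged tag only wastes data.
2. Locate the primers, orient the reads, and trim adapters, tags and primers. These synthetic ends do not belong in the catalogue sequence.
3. Filter by quality and expected length. This removes fragments, joined molecules and reads too poor to help.
4. Count what remains. Treat 30 reads as the minimum and aim for 100 or more, because a few reads can identify a fungus while leaving errors in its sequence. Sequence more if the run falls short.
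5. Cluster the reads or search them against our reference library. Universal primers can amplify a contaminant in the culture or reagents. Such a product carries the same tags as the target, so tag tolerance has no bearing on it. Investigate any substantial second taxon before continuing.
6. Build a draft from the target reads and polish it. Agreement among many reads removes most random errors, although homopolymers still deserve inspection.
7. Compare with a Sanger sequence where one exists, both with and without indels, since remaining errors often lie near indels.
8. Whenever the pipeline changes, rebuild a well-covered accession from repeated subsamples at several depths and compare with its independent reference. The depth at which gains level off varies between pipelines.

File the sequence with its read count and flow cell identifier so that it can be traced.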